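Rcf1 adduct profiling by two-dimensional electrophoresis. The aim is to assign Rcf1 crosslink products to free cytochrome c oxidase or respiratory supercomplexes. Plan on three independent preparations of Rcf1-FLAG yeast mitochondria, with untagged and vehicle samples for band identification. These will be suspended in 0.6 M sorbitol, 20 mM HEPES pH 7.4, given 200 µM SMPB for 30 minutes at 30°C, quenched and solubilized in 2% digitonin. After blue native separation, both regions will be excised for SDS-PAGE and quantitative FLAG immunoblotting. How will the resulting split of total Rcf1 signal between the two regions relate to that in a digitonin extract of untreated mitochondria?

Let's follow an Rcf1 molecule. It spends thirty minutes in the inner membrane of an osmotically supported mitochondrion. Without added substrate, respiration is low, but oxidase and supercomplexes don't need it to stay assembled. SMPB may modify one of its lysines, but a bridge forms only if a free cysteine lies within roughly a nanometre. We therefore expect most Rcf1 to remain unlinked, and most adducts to involve existing neighbours.

Could we be welding complexes together or breaking them apart? To change the split, that would have to affect a substantial share of them. This short, cysteine-dependent linker at 200 µM is unlikely to do so, and quenching ends the chemistry before solubilization. Our vehicle lane would reveal smearing or material lost to the well.

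Next Rcf1 meets digitonin, where a crosslink could retain a molecule that would otherwise fall off. But digitonin is mild, and this rescue would need to be both extensive and selective for one region.

We should therefore expect approximately the same split as in untreated mitochondria, with some signal moving from monomer into adduct bands within each region. We can sum monomer and adducts for each region and assign the products to free oxidase or supercomplexes as planned.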